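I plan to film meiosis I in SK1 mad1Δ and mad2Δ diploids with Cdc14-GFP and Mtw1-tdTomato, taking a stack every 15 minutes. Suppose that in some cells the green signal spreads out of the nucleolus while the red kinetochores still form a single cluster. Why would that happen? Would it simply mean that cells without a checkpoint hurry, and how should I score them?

Expect to see it often. In SK1 meiosis I, cells lacking Mad1 or Mad2 frequently let Cdc14 go before the kinetochore cluster divides. They also need longer than wild type to get from prophase exit to that split, even though they reach Cdc14 release in less time overall.

A missing checkpoint is not enough to explain this. Cells lacking Mad3 have no checkpoint either, and their metaphase I is shortened about as much as that of mad2Δ, yet they show neither the reversed order nor the delay. Both effects come from losing something that Mad1 and Mad2 do and Mad3 does not.

The mechanism beyond that is unsettled. Cdc14 might escape early and remove phosphates that the cell needs to reach metaphase I. Alternatively, trouble with biorientation might make splitting a late sign of metaphase. The order of your two signals cannot distinguish these ideas, but the scoring is the same under either.

1. Film wild type and mad3Δ with your mutants, so that you can set aside the effects of checkpoint loss.
2. For each cell, write down when the kinetochores recluster, when they split and when Cdc14 is released.
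3. Calculate splitting time minus reclustering time, and keep it separate from metaphase I. This is where the delay shows.
4. Plot release time minus splitting time. Keep the negative values, which are your reversed cells. A zero means that both events fell within one frame interval.
5. Make sister strains with Mtw1-tdTomato and Rec8-GFP in place of Cdc14-GFP. Check in each genotype that most of the Rec8 disappears after splitting, as the kinetochores move to the poles.

Report Cdc14 release in the two mutants as an event in its own right, without calling it anaphase. Score anaphase I by bulk Rec8 loss in mad2Δ, where it is known to work, and do so in mad1Δ once that strain passes step 5.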